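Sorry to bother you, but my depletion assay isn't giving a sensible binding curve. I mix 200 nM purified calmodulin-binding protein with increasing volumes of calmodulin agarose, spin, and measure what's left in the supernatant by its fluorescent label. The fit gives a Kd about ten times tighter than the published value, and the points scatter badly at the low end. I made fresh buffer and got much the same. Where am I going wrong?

My best bet is that you're losing signal by routes other than calmodulin binding, which the fit counts as tight binding, while tiny resin volumes cause the scatter. I'd check these in order:

1. Protein may be sticking to tubes or agarose. Use low-binding tubes with 0.05% Tween 20, 0.1 mg/mL BSA and 150 mM NaCl, and normalise to a no-resin tube handled identically.

2. The resin additions may be inaccurate or diluting the sample. At 1 mg calmodulin per mL of resin, just 1 µL of beads in 200 µL gives about 300 nM. Equilibrate the resin, dilute it serially into plain agarose, and dispense equal volumes with a wide-bore tip, mixing each time.

3. The concentration axis or model may be wrong. Calculate calmodulin concentration from the settled bed volume, estimate active sites by saturating a little resin with protein, and fit the quadratic binding equation with a floating plateau. If the published Kd is far below 200 nM, lower your protein towards it, because otherwise the curve mostly measures capacity.

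4. The tighter binding may be real under your conditions. Dimers, including GST fusions, can bind two neighbouring calmodulins, so remove any such tag and match the published salt and calcium.

The quickest test is to compare protein that never met the assay tube with four incubated samples: no resin, plain agarose, calmodulin agarose with 1 mM calcium, and calmodulin agarose with 5 mM EGTA instead. Loss without resin implicates the plastic, while extra loss with plain agarose implicates the matrix. EGTA should abolish specific depletion, provided your interaction is calcium dependent. If those controls are clean, look at points 2 to 4.

For the repeat, run about ten concentrations in triplicate and sample only the top half of each supernatant, since stray beads carry a lot of fluorescence. If the discrepancy persists, titrate soluble calmodulin and measure anisotropy, or use ITC if your protein is too large for a useful anisotropy change.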